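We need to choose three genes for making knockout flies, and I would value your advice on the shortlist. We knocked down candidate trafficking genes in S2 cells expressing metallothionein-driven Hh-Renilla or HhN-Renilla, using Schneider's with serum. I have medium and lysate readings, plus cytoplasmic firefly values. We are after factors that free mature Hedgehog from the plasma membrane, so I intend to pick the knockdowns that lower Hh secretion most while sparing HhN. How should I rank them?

Retest the candidates in cholesterol-supplemented medium before committing to flies. S2 cells depend on external sterol, and serum alone can leave overexpressed Hh without enough for self-cleavage. The precursor then stays largely in the endoplasmic reticulum. A knockdown that merely worsens this shortage could lower Hh secretion and spare HhN, which is exactly the pattern you are selecting.

1. Set the dose in control cells. Compare 0, 0.5×, 1× and 2× water-dispersible cholesterol, where 1× is 40 µL of 250× stock in 10 mL. Check the carrier separately if possible, as it may influence release.

2. Supplement from the end of transfection for five days, at every medium replacement and for both reporters. Follow with 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate. If your RNAi timing differs, pilot on that schedule.

3. Quantify the roughly 56 kDa processed and 80 kDa precursor bands with a signalling-domain antibody. Select the lowest dose that leaves cells healthy and puts f = processed/(processed + precursor) on its plateau.

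4. Compute R = medium Renilla/lysate Renilla. Higher f and R for Hh, without a higher HhN ratio, indicate that your original medium was limiting.

5. Repeat the knockdowns at the chosen dose, measuring f for each. Set aside those whose firefly signal suggests sick cells.

6. Tabulate dose, f, R and R/f. The last approximates release relative to mature protein, so long as the two forms give equal light and precursor is not released.

Favour genes whose loss reduces R/f while leaving f near the control value. Those that mainly reduce f are candidates for a role in maturation. Sparing HhN does not prove action at the plasma membrane, because the reporters traffic differently, so check where Hh accumulates. This approach rests on overexpressed fusions in culture, and the flies will have to show what holds in tissue.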